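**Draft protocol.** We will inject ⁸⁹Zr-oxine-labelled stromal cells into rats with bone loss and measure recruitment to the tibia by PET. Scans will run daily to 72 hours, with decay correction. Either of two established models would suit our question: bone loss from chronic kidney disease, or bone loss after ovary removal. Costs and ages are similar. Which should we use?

**Comments.** Fading signal might seem the main risk, but the scans finish within one half-life.

What concerns me is locating cells through a label that has days to escape. Mobile labels enlarge the apparent territory of their source, as when a fluorescent reporter passes between root cells and makes neighbours seem to express a gene.

Here, zirconium from dying cells would probably deposit in the tibia and be scored as recruitment. Controls can show this but cannot prevent it. In mice, deferoxamine largely prevents it, apparently without stripping live cells, but it depends on excretion and may be unsuitable when kidneys are impaired.

1. Choose ovary removal.
2. Pilot the mouse regimen of 50 mg/kg deferoxamine intramuscularly, checking tolerability and whether iron depletion disturbs the model.
3. Confirm that live cells hold their label equally in chelator and buffer.
4. Keep an unchelated group to estimate the removable background.
5. Dose 30 minutes before the cells and three times daily to the final scan. Substitute oral deferiprone only if you change to ⁶⁸Ga.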